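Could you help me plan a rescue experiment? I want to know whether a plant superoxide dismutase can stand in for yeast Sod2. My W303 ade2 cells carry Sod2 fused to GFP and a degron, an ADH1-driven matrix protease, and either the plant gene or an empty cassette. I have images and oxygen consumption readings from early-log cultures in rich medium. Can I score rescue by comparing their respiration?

First make sure Sod2 is gone, or leftover enzyme could pass for rescue. In ade2 yeast, even ADH1-driven mf-Lon depletes targets detectably only after adenine dwindles and growth slows, so your cultures probably retained it.

Grow both strains in synthetic medium containing 50 mg/L adenine to OD600 1.2–1.5. Wash, resuspend at about OD600 3 with 1% glucose and 0–2 mg/L adenine, and wait roughly four hours. The evidence is chiefly from reporters, so check Sod2 hourly against identically shifted protease-free and degron-free controls. Compare respiration only after confirming loss.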